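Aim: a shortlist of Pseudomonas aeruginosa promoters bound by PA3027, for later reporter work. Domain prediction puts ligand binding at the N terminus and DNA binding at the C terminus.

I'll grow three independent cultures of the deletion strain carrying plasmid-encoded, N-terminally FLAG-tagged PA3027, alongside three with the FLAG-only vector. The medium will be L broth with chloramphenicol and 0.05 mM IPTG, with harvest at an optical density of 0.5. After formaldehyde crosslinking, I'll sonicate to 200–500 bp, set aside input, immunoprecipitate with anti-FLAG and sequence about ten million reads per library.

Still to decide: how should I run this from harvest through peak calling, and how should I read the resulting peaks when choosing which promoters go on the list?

Peaks enriched over both input and FLAG-only controls should mark PA3027 binding. Could the tag disable the protein? FLAG is only eight residues and sits at the opposite end from the predicted DNA-binding domain, so this is unlikely. Any impairment would also tend to lose sites rather than create reproducible false ones, which a shortlist can tolerate.

I'll crosslink in 1% formaldehyde for about 15 minutes, quench with glycine, check shearing and process all six cultures together. After alignment, I'll call peaks against input with MACS2 (q < 0.05), keeping those enriched over FLAG-only in all three replicates. Promoters with these peaks go on the list as bound, ranked by enrichment.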